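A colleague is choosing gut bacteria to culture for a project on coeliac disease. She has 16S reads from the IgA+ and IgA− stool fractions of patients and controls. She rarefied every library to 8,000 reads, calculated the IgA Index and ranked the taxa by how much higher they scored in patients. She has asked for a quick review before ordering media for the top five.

Check the ranking before ordering. The index can depend on how unequally a sample's two fractions were sequenced, even after rarefying, possibly because subsampling cannot restore rare variants lost during denoising. From the original read counts, calculate rel_depth = log2(IgA+ reads / IgA− reads) and plot it by diagnosis. Test its effect by fitting index ~ diagnosis + rel_depth + batch + age + sex for each taxon. Compare rankings with and without rel_depth, and culture the candidates that hold up. If patients and controls barely overlap in rel_depth, resequence to comparable depths before choosing.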